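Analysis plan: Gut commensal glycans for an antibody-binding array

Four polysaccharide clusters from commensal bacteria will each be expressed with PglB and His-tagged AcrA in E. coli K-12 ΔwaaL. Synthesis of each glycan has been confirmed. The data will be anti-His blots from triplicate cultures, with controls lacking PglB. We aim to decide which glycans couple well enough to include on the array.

Rejecting a glycan for its faint ladder could blame the sugar for interference from the host's residual O-antigen genes, which survive waaL deletion. We will first calculate ladder/(ladder + unmodified carrier) from unsaturated, background-corrected blots. Glycans that convert well will stay in this host. Poor converters will be retested alongside a derivative lacking wbbH through wbbL, with wecA retained and plasmids and induction matched. Because the deletion is unproven for these glycans and could hurt, inclusion will depend on conversion and purified conjugate sugar per litre in whichever host performs better.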